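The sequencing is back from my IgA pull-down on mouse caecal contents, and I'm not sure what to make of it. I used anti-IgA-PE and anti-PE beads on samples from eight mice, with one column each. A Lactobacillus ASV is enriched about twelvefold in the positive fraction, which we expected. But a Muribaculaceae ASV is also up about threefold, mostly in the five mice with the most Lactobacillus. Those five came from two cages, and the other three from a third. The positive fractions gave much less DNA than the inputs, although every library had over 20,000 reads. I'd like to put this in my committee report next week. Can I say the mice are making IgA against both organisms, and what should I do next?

Not for both yet. The Lactobacillus result supports IgA coating, provided it holds across cages, but the Muribaculaceae result is provisional. Its enrichment tracks both Lactobacillus abundance and cage, and three cages can't separate those.

My first suspicion is that it's being carried along in clumps with coated Lactobacillus, which one column won't remove. Real coating that varies by cage is also plausible, followed by nonspecific retention. Low DNA yields make cross-contamination from the inputs worth checking too, and 20,000 reads doesn't protect against that.

Before next week, plot each ASV's input and positive abundances per mouse, coloured by cage. Check that the threefold change doesn't rest on a handful of reads, and inspect any blanks and negative fractions.

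You could write: "A Lactobacillus ASV was enriched about twelvefold in the IgA-positive fraction, consistent with IgA coating. A Muribaculaceae ASV showed weaker enrichment that covaried with cage and Lactobacillus abundance and requires validation."

Next, repeat with more cages, dispersing, filtering and diluting the samples before using two columns. Include an isotype-PE control and extraction blanks, and measure both organisms by qPCR. Enrichment with the isotype means nonspecific retention, while enrichment lost after dispersal suggests clumping. If it persists, flow sort IgA-positive singlets. Testing intestinal IgA against cultured isolates would then give you better grounds for saying it recognises each organism.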